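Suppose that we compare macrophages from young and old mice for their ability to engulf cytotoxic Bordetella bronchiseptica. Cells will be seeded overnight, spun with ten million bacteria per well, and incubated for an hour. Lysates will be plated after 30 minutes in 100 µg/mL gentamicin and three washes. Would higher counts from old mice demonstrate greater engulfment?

The design equates what remains after clean-up with what got inside. Residue on a surface then inflates the contents, as when selenite stays on saline-washed algae and is measured as internal selenium.

The residue here is attached bacteria that survive gentamicin. True recovery can be as little as 0.01% of input, so older macrophages that were merely stickier could seem more phagocytic.

A half-hour kill of this species can require about 1 mg/mL, tenfold the enteric standard. Establish the dose for the strain in hand by treating complete, cell-free inocula with 0.25–2 mg/mL, washing, and plating them whole. Take the lowest dose that reproducibly leaves no survivors. Then compare the age groups without spinning, since forced contact promotes damage that lets gentamicin into the cells.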